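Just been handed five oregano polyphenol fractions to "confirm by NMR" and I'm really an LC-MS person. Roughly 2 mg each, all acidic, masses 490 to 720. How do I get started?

Start with a proton spectrum of one fraction before booking anything long. Use your LC-MS to pick the cleanest, ideally above 90% by UV, and to shortlist candidates. Ask whether "confirm" means matching a known compound or proving a new one, which takes much more work.

Dry the sample thoroughly, keep a little back, and dissolve it in the solvent used for the published data, usually methanol-d4 or DMSO-d6. Methanol is easier to remove afterwards. Use 0.55 mL in a 5 mm tube or 0.18 mL in a 3 mm tube. Ask for 64 scans with a 5 second delay at 500 or 600 MHz, preferably on a cryoprobe.

Expect caffeic acid oligomers or possibly flavonoid glucuronides. Paired 16 Hz doublets near 6.3 and 7.5 ppm indicate a caffeoyl-type unit, while sugars crowd 3 to 4 ppm. If the spectrum is sharp and the proton count fits, add an edited HSQC, about an hour, for the attached carbons. HMBC takes a few hours and distinguishes linkage isomers. Skip the direct carbon spectrum.

If a caffeic acid oligomer is short of C-H protons in DMSO-d6, they may have broadened out of sight, even in a tidy spectrum. Add a few microlitres of D2O and recount, then ask for warm HSQC and HMBC if gaps remain. These acids can also give shifted, broad or missing signals as salts or with trace metals. If that happens, try 1 µL of TFA, then EDTA and C18 desalting. Bring your candidate structures and their published tables to the facility manager, who can help with the first comparison.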